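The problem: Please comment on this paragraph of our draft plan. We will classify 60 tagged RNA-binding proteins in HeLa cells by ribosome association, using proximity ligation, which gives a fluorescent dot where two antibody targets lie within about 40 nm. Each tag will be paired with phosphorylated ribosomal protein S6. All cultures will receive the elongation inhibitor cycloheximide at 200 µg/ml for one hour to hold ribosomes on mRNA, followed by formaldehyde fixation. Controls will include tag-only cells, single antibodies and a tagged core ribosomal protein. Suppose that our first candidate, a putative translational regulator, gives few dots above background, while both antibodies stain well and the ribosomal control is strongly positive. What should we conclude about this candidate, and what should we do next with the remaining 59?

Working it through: Few dots is the observation, and each dot requires the candidate to be near a ribosome at fixation, that ribosome to carry phosphorylated S6, and both antibodies to be close and accessible enough for ligation. Which of those could fail while the candidate is normally associated with ribosomes?

Failed chemistry is unlikely given the strong ribosomal control. Loss of a short-lived candidate during the hour without protein synthesis is also unlikely, since it still stains well. Awkward geometry remains possible, as with any proximity negative, although 40 nm is generous relative to a ribosome.

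Phosphorylated S6 marks only a subset of ribosomes, so the candidate might prefer the others. But I know that cycloheximide tends to stimulate mTORC1 and S6 kinase, partly by sparing amino acids. That should enlarge the labelled subset, making a simple shortage of marked ribosomes less persuasive.

It also exposes a deeper problem, because the treatment changes the cells being classified. An hour is ample time for signalling to shift and regulators to be phosphorylated and released. Meanwhile, initiation can continue briefly while elongation is blocked, drawing free subunits onto messages and depleting the states that some regulators bind. Holding ribosomes on mRNA does not hold their partners on ribosomes. A core ribosomal protein stays put through all of this, and increased S6 phosphorylation could even strengthen its signal. Every control could therefore look excellent while a real association has disappeared. I consider that a substantial risk, though I cannot tell whether it happened to this protein.

My conclusion is only that the candidate shows little proximity to phosphorylated S6 after prolonged cycloheximide, and it should remain unclassified. Before processing the other 59, I would compare it and the ribosomal control in treated and directly fixed, untreated cells, using both phosphorylated S6 and a phosphorylation-independent small-subunit antibody. That separates a drug effect from a preference for unmarked ribosomes. Provided the control holds up, I would screen the rest without cycloheximide, against the general ribosomal marker, letting formaldehyde preserve the associations.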